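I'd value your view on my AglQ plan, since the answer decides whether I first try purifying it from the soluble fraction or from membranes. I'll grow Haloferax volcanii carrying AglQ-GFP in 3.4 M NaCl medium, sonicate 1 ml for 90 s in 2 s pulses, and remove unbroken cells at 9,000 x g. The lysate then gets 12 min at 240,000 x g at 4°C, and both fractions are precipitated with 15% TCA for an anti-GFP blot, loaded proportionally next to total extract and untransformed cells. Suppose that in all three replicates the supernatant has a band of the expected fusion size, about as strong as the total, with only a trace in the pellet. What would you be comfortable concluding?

Your blot accounts for the fusion well. The supernatant roughly matches the total, so little was lost with unbroken cells, as aggregates or during TCA precipitation. The expected size, together with a blank untransformed lane, also argues against your following cleaved GFP.

The main alternative is that membrane fragments stayed in the supernatant. Sonication makes small vesicles, and 3.4 M NaCl is dense and viscous enough to slow them appreciably during a short spin. However, to turn a membrane protein into your result, nearly all the membrane would have to escape pelleting. At 240,000 x g in a small tube, partial recovery is much likelier, and that would give a substantial pellet band. You can check this almost for free, since Haloferax membranes carry red carotenoid and should give a coloured pellet. If the colour stays in the supernatant, spin longer before interpreting the blot.

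Sonication could also release a loosely attached protein. That limits what you can say about membrane contacts in living cells, but it hardly affects your purification, because protein released without detergent is still available in the soluble fraction.

I'd be comfortable concluding that AglQ-GFP is predominantly soluble under these lysis conditions, and I'd purify from the supernatant first. The trace in the pellet is compatible with trapped supernatant or a little aggregate. Keep the salt high during purification, since haloarchaeal proteins often unfold without it, and lengthen the spin when you scale up to larger tubes.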